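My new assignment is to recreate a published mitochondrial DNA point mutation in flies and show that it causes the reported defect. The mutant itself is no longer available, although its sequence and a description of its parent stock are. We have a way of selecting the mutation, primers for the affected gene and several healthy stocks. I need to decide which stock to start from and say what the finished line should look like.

Any healthy stock seems adequate, but the defect may need a harmless variant elsewhere in the original mtDNA. CoI T300I, for instance, is heat-lethal with CoIII leucine 109 and rescued by the commoner proline. Nobody knows how widespread such pairs are, so I will check. I will compare our cultures' entire mtDNA coding regions with the original's, choose the closest match carrying any known required variant, and pass it through females in every cross. Only after confirming that match and homoplasmy in the finished line will I predict the defect, and then I will pilot it.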